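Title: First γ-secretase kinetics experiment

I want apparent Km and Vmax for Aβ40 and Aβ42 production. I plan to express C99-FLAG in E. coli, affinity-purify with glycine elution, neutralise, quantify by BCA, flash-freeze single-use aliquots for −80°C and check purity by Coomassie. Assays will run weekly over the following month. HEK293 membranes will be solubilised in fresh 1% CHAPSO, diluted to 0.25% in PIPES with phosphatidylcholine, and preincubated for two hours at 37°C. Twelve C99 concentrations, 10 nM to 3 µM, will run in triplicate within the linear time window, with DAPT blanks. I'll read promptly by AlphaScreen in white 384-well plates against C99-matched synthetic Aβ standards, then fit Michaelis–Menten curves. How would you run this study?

Let's follow C99 from the column to the enzyme. It has a sticky transmembrane helix and contains the Aβ sequence, so it readily associates with itself. We elute it in acid, take it through its isoelectric region while concentrated, then freeze, store and thaw it. Single-use aliquots prevent repeated thawing, but they also preserve any aggregates formed during neutralisation, and one freeze may add more.

Would we notice? BCA counts aggregated and free protein alike, and SDS can pull aggregates apart into a clean Coomassie band. The enzyme, however, probably cleaves mainly monomer. If only half our C99 is available, apparent Km could roughly double. If association increases with concentration, the curve could flatten early and lower Vmax too. Either could give a convincing fit, and any change during storage would look like weekly enzyme variation.

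Meanwhile, the enzyme waits two hours at 37°C. It does so in 0.25% CHAPSO with phosphatidylcholine, which generally supports activity for hours, and working in the linear window guards against decay during the reaction. We can keep that step. At detection, uncleaved C99 could compete for an AlphaScreen antibody and mimic saturation, but the C99-matched standards experience the same competition. DAPT blanks cover signal unrelated to cleavage. Partitioning into micelles affects local substrate concentration, which is acceptable for apparent constants at fixed detergent and lipid.

I would run the study with one added precaution: establish that thawed C99 behaves like fresh, unaggregated substrate before committing to the month. We would compare freshly eluted and frozen material by size exclusion in assay detergent and by cleavage rate at low and high concentrations, repeating this on the last aliquots. If they agree and show little aggregate, the frozen stock is suitable. Otherwise, we use freshly prepared, size-fractionated C99 for each run. I am fairly confident that substrate aggregation is the main risk, though unsure how large it will be in this preparation.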